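A dark band appears at the same height on three Western blots, each probed with a different company's antibody. It can still be the wrong protein, with the real target lying faintly below. The probable reason is that the antibodies recognise overlapping regions and share a cross-reaction.

Likewise, the nuclear spots formed by two markers of DNA damage, 53BP1 and γH2AX, can vanish from some repair mutants whose DNA is still broken. The markers belong to one signalling pathway, which may be impaired. Both examples show that a confirmation is worth little if it can fail for the same reason as the original.

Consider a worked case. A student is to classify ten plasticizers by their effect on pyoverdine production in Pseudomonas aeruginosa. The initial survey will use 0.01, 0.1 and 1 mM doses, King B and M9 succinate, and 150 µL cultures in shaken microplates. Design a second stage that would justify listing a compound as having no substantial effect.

Begin by seeking one fault that could spoil the entire survey. The media correspond to the antibodies or markers, and the microplate to their shared region or pathway. Should wells restrict production, perhaps by limiting oxygen, the inactive list will be too long. The remedy differs from that for a blot, however, because the weakness lies in growing the sample. A second pigment assay on those wells would not help.

Compounds that are negative in plates in both media can substantially reduce pyoverdine in well-aerated flasks, so the second stage must change the vessel. Retest each negative at its highest screened dose compatible with normal growth, in 5 mL of M9 succinate in a 50 mL flask at about 180 rpm. Include matched plates and at least three biological replicates, sampled at comparable growth phases. Divide blank-corrected supernatant absorbance at 405 nm by culture density, then by the equivalent value for that format's solvent control. List a compound as having no substantial effect, with conditions named, only when the confidence intervals exclude a meaningful change in both formats.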